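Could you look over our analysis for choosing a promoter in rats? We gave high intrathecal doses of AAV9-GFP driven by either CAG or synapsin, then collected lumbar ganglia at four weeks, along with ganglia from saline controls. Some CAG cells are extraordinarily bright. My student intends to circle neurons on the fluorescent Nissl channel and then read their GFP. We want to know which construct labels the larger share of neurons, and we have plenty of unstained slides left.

That plan could penalize your stronger promoter. Intensely GFP-positive sensory neurons can lose Nissl staining, so your student would never circle them, and neurons replaced by satellite cells would disappear unnoticed. This happens in mice, but you will have to measure its extent in your rats.

1. Code the slides, add DAPI, and circle Nissl-stained neurons with visible nuclei while GFP is off.
2. Turn on GFP at an exposure that avoids saturation. Mark uncircled cells that have a neuron's size, shape and nucleus, listing uncertain ones separately.
3. Classify everything with one threshold from the saline rats.
4. For each rat, divide original plus recovered positives by original neurons plus recovered positives. Show the Nissl-only fraction too, since this correction rests on reasoning alone.
5. Grade neighboring H&E slides blind, from normal, through increased mononuclear cells, to nodules replacing neurons. Check neuron counts and sizes against saline controls.

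Where lesions appear, your fraction applies only to survivors, and quantifying the loss takes stereology. Weigh damage alongside labeling when you pick the promoter.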